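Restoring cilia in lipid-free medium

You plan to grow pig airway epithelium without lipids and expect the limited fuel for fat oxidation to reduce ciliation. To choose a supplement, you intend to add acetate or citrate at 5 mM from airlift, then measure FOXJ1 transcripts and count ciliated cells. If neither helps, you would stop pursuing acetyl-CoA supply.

**What can go wrong.** Either supplement at that concentration lowers ciliated and goblet cell transcripts in mouse airway cultures, including in pH-balanced medium. If pig cells share this response, poor ciliation could persist even though you had corrected a real shortage. Detecting more acetyl-CoA would not settle the matter. These supplements perform differently from one lab and system to another, so check yours.

**Check first.** Add each supplement to cultures in complete, lipid-containing medium, and compare with vehicle at the same pH and sodium level. Alongside, run lipid-free cultures with and without supplement, and save day 0 material. Use at least three independent cultures, and score differentiation before extracting metabolites.

**If the supplement suppresses differentiation.** Regard a failed rescue as unresolved and try a dilution series, though it will not necessarily reveal a useful concentration. Retest rescue at a level that complete-medium cultures tolerate. Then establish whether that level restores acetyl-CoA without lipids.

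**Cross-check the hypothesis.** In complete medium, inhibit the citrate carrier SLC25A1 in one set of inserts and ATP citrate lyase in another. As first guesses, use 2 mM benzenetricarboxylate and 60 µM SB204990, respectively. Start at airlift and count mature cells around day 10.

**If the inhibitors do nothing.** Laboratories disagree about this test as well. Mouse ciliation can be unaffected by these compounds, yet human ciliation falls with knockdown of either target or with BMS-303141. Try one of those alternatives, and look for reduced histone acetylation to verify depletion. Normal ciliation despite depletion points away from a cytosolic shortage.

**If ciliation falls.** A shortage remains credible, although lipid withdrawal might act through something else, such as reduced protein glycosylation.

**What to choose.** Adopt a supplement that restores ciliation at a dose harmless in complete medium. If neither does, keep acetyl-CoA supply under investigation unless a harmless dose replenishes it and still fails.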